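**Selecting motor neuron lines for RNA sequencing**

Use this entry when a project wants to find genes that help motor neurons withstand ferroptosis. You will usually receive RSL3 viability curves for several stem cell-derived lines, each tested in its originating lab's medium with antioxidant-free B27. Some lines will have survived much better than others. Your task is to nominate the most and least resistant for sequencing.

1. Check each recipe for thiols, especially β-mercaptoethanol (BME). Despite antioxidant-free B27, it can block RSL3 killing, so the ranking may reflect the media.
2. Repeat the curves with and without BME in otherwise identical conditions. Findings differ between labs, so verify protection locally.
3. For BME-free wells, replace the medium and omit BME from drug dilutions, because topping up leaves thiol behind. Confirm that vehicle controls stay healthy.
4. Nominate lines from the BME-free curves. RSL3's action downstream of cysteine supply does not make the original ranking safe.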